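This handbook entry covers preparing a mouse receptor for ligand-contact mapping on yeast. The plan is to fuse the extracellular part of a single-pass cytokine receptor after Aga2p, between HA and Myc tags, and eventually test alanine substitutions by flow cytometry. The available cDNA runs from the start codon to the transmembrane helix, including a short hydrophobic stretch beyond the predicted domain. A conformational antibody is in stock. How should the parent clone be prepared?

Display signals depend on a construct's ends as well as its folded domain. When human CD19 follows Aga2p, retaining its native signal peptide and hydrophobic membrane-proximal stretch strongly lowers both tags and nearly abolishes conformational antibody binding. Those segments probably disturb folding too. Your mouse receptor may behave similarly, so simply copying the cDNA risks a needlessly poor parent.

1. Mark the signal peptide and the hydrophobic stretch outside the predicted fold. Nearby exon junctions are possible cut points. Spare structural cysteines and needed binding sites, because overcutting can lose binding.
2. Build four versions together, retaining both segments, only the signal peptide, only the stretch, or neither. This is the most important step, since it reveals what each segment costs.
3. Induce each version three separate times, overnight at 20 °C in SG-CAA, so that one poor culture cannot decide the choice.
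4. Stain for 30 minutes at 4 °C with 10 nM anti-HA and the other reagents at 67 nM. Read both tags and the conformational antibody, since tags alone do not establish folding.
5. Hold aliquots for 10 minutes on ice or at 45, 55, 65 or 75 °C, then cool and stain them. An antibody that reports folding should bind less after heating.
6. Let the comparison choose the parent. If a deletion improves binding and display, adopt it. If it loses binding, restore the residues. If trimming improves nothing, keep the full ectodomain, omitting the signal peptide by default.
7. If the best version has good tags but weak binding, suspect the domain's own stability. Mutagenize it at about three nucleotide changes per gene, sort for binding relative to display, and check soluble hits for monomer by size-exclusion chromatography.

Begin the alanine substitutions only in a parent that both displays and binds well.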